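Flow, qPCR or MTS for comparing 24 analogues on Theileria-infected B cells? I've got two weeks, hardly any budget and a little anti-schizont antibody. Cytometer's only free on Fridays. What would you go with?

I'd use flow for the best few, after counting parasites for all 24 on Giemsa or DAPI cytospins, which cost almost nothing. MTS is cheap and you can read plates any day, but don't shortlist on it. Some compounds cut parasite load while the B cells grow normally for days, so you could discard a good analogue.

In week one, treat at 1 and 10 µM for 48 h, shifting the doses if your parent compound calls for it. Include the parent, DMSO and buparvaquone at about 150 nM, holding DMSO at 0.1 to 0.2%. Count parasite nuclei per cell in at least 50 cells per coded slide and rank by reduction from DMSO. Allow about two days at the microscope.

In week two, run MTS on your best four or five with uninfected cells alongside to check toxicity. BL20 is ideal if you use TBL20, and ConA-stimulated bovine lymphocytes will otherwise do. Seed about 10,000 cells per well in 100 µl and run eight threefold dilutions from 10 µM in duplicate for 72 h, including a parent curve. The inner 60 wells hold three analogues, controls and blanks. Fill the edges with PBS. Add 20 µl of MTS and read at 490 nm after 1 to 3 h, when the controls reach an absorbance of about 1. Halve the seeding if your line grows fast, and check the top doses without cells for direct dye reduction. Favour analogues with at least a tenfold window between parasite reduction and toxicity to uninfected cells.

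On the second Tuesday, treat with the same few at three or four doses around their active concentration, ready for Friday's flow. Use a fixable viability dye before fixing and permeabilising, and compare schizont signal intensity, since percent positive misses shrunken schizonts. Book the first Friday too, to titrate the antibody on untreated and buparvaquone-treated cells.

qPCR is better if the antibody stains poorly and you already have primers, but it is costly across 24 curves, and DNA lingers after parasites die. Freeze spare pellets in case. If the cytometer falls through, repeat the cytospin counts on your shortlist.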